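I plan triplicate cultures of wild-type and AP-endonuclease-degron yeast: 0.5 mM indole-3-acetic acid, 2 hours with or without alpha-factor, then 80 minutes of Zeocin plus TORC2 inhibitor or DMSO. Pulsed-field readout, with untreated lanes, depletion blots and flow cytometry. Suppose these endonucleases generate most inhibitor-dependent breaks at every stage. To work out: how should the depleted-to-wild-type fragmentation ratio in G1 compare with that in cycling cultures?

A pulsed-field gel reports the sizes of linear DNA molecules that leave the plug. It responds to double-strand breaks, including closely opposed nicks, whatever made them. Direct Zeocin cleavage, AP lyase activity and breakage of abasic sites during plug preparation can therefore all leave a signal in depleted cells. The informative quantity is the extra fragmentation with inhibitor over Zeocin plus DMSO, most of which is assumed here to require the endonucleases.

Arrest might change Zeocin uptake or activity, so that G1 cells receive a different amount of damage. However, each depleted culture is compared with wild type in the same state, and a shared change in dose largely cancels. To overturn the comparison, arrest would have to affect the strains very differently, or push wild-type fragmentation down to background or up to saturation. Alpha-factor-arrested cells remain metabolically active, and neither Zeocin chemistry nor base excision requires replication, so a modest change in absolute signal is more likely.

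Replicating chromosomes can also hide signal by remaining in the well, and depletion could alter the replicating fraction in cycling cultures. This may shift their ratio somewhat, but only a minority of cells are in S phase, so it is unlikely to erase a dependence covering most breaks. Flow cytometry will expose a large mismatch, while the untreated lanes and blots cover spontaneous breakage and unequal depletion.

If the endonucleases made no contribution, G1-matched strains would fragment alike, giving a ratio near one. Any protection in cycling cultures caused merely by a different cell-cycle distribution would disappear on arrest. The design can therefore distinguish the alternatives.

Under the stated supposition, the depleted-to-wild-type ratio should be well below one and broadly similar in G1 and cycling cultures. If the enzymes account for three quarters of the inhibitor-dependent breaks, for example, both ratios should be roughly a quarter, subject to the score's nonlinearity, even if absolute fragmentation differs.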